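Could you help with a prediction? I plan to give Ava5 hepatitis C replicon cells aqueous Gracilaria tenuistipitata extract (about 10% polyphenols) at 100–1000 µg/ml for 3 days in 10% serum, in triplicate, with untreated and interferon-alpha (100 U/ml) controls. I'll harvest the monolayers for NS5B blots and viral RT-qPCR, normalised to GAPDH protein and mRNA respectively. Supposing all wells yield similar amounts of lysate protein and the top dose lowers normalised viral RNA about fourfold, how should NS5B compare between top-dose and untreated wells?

Ava5 cells carry a self-replicating hepatitis C RNA that is also the message for the nonstructural polyprotein, from which NS5B is cut. Less replicon RNA therefore means less NS5B synthesis, and three days allows much of the existing protein to turn over or be diluted by division.

Could 1 mg/ml of crude extract lower both simply by harming the cells? Killing or growth arrest can depress replicon levels, but an effect large enough to explain a fourfold fall should leave noticeably less material after three days. Your wells yield similar amounts of protein, and GAPDH normalisation accounts for modest differences in cell number, so that explanation is unlikely here.

NS5B should be clearly lower in the top-dose wells, roughly a quarter to a half of the untreated level after normalisation, with similar GAPDH bands. The match to RNA need not be exact, because protein can lag and blots are only semi-quantitative. Interferon-alpha should also reduce NS5B, and the paired fall in RNA and protein would support inhibition of the replicon.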